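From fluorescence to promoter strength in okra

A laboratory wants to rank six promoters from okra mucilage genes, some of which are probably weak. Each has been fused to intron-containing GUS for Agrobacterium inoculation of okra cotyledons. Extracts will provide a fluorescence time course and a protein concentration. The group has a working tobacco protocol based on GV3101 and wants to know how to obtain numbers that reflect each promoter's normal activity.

Compare LBA4404, EHA105 and GV3101 in okra for both reporter signal and wound response before running the series. The reason follows from how a reading arises.

Bacteria deliver DNA, the promoter drives GUS production, and GUS releases fluorescent 4-MU. As a simple model,

A = B + D × P × W,

where A is measured activity, B is background, D is delivery, P is normal promoter strength, and W is the effect of infection on that promoter. The intron excludes bacterial GUS expression.

When D is small, a weak promoter disappears into the scatter of B, and subtraction cannot recover it. In upland cotton cotyledons, expect LBA4404 to give roughly ten times the signal of GV3101 and four times that of EHA105, making it the first choice there for faint promoters.

However, LBA4404 and Silwet L-77 both increase wound-responsive transcription. Because W differs among promoters, it does not cancel in a ratio. EHA105 with 0.01% Tween 20 is therefore cotton's compromise when stress matters. These estimates are thinly supported, and LBA4404 barely works in some species, so okra needs its own check.

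1. Suspend each strain at an OD600 of 0.8–1.0 in half-strength MS, pH 5.8, with 3% sucrose and 165 µM acetosyringone. Degas briefly, add 0.01% Tween 20, and inoculate identically. Treat this cotton recipe as provisional.
2. Sample your likely strongest and weakest constructs at three, four and five days, using at least three independent seedlings each time.
3. Calculate A as 4-MU per minute per milligram of protein. Subtract B, measured with a promoterless control in the same strain.
4. Measure a validated okra wound marker against a stable reference by qRT-PCR. Induction is 2^(−ΔΔCt), comparing inoculated with untreated seedlings.
5. Choose the strain and day that separate weak activity from background with healthy tissue and tolerable induction. Use them for all six promoters so that D approximately cancels.
6. Recheck promoters carrying wound motifs under gentler conditions, which bring W closer to one.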